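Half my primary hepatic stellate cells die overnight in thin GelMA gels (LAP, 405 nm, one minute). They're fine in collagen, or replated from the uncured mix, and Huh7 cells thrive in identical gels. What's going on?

The likeliest cause is oxidative injury during curing, possibly amplified by the cells' vitamin A stores. LAP radicals can kill primary cells even in a mild cure that Huh7 tolerates, and retinoids are photoreactive, although they absorb only weakly at 405 nm. Your replating result largely clears the uncured ingredients. The other candidate is poor attachment in a tight gel, which fibrillar collagen avoids.

To separate these, give cells in collagen no treatment, light alone, or LAP plus light, and also seed some on precured, washed GelMA. Compare viability with encapsulated cells at three hours and overnight. Avoid viewing vitamin A autofluorescence beforehand, since UV adds damage.

If light alone kills, lower the dose and block any UV from the lamp with a 400 nm long-pass filter. If killing needs LAP too, try 0.05% w/v or less for 15 to 30 seconds, checking that gels hold at 37 °C. Also pretreat with the antioxidant N-acetylcysteine (5 mM in medium, neutralized) for two hours before harvest, then wash three times with PBS, since it can hinder gelation. This partly protects pancreatic stellate cells but is less certain for hepatic ones and can affect activation, so compare survival and ACTA2 with untreated cells. If only encapsulated cells die, and slowly, use 4 to 5% GelMA with about 1 mg/mL collagen I.

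Failing that, seed on precured GelMA or stay with collagen. Culture-activated cells may tolerate curing better, but only use them if you don't need quiescence.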